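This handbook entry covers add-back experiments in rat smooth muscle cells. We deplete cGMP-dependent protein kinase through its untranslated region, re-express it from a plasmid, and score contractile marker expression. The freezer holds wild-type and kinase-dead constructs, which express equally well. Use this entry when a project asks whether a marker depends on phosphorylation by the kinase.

1. Add a variant with one cGMP-contact residue changed. The kinase-dead protein could fail through altered shape or partner binding despite normal expression, and a small change in another domain is less likely to share that defect.
2. Include the intact regulatory region alone, because it cannot catalyze.
3. Match expression and measure every variant's activity, because intact catalytic sites may still work.
4. Compare activity with rescue. One verified inactive rescuer argues that catalysis is dispensable, even if the others fail. Uniform failure only makes a requirement more plausible.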